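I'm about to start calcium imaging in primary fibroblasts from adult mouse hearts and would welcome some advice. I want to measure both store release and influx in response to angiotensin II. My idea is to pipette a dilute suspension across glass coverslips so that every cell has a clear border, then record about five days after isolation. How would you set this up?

Those clear borders mean your fibroblasts will spend days on glass with few neighbors. They then become myofibroblast-like, releasing less Ca²⁺ and sometimes showing no influx at all. Aim above about 300 cells/mm² locally. Pre-plate for a day, then put 10,000 cells in a 10 µL bead, under 6 mm across, on each dry coverslip. Let them attach for one to two hours without drying before adding medium. Record from small regions within central cells. The target is only lightly tested, so confirm that your controls show influx.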